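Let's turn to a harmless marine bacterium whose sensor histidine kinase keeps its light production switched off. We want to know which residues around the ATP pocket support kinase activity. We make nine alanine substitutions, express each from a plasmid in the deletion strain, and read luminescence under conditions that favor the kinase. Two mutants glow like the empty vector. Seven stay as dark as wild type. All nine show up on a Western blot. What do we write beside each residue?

Beside those seven, write "unresolved." A badly weakened kinase can still supply enough phosphate to keep a cell completely dark. Would more replicates help? They would measure the same darkness more precisely. And the blot only tells you that protein is there.

You have to measure autophosphorylation itself. Purify the variants, dark ones first, along with wild type and a control whose phosphoaccepting histidine is changed to alanine. Give equal amounts [γ-32P]ATP, and sample while wild-type labeling is still rising linearly. Run an SDS gel, then read label by autoradiography and protein by Coomassie. Do that at least three times.

Now plot background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope. Pick a cutoff outside the scatter among wild-type preparations. One half is a sensible, arbitrary start. A dark mutant clearly below it, provided the protein hasn't aggregated, reveals an important residue that the cells concealed. Clearly above, you may say "unimportant under these conditions." If the confidence interval straddles the cutoff, your first label stays.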